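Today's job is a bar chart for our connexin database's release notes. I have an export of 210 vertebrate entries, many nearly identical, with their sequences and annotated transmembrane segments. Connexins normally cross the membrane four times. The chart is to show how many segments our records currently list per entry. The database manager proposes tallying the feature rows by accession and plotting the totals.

Does it matter that these are all relatives? It would if I were running a topology predictor and trusting its general benchmark score. Similar sequences can trigger the same mistake over and over, leaving a respected tool wrong for much of a family. Experience varies between labs, so for that job I would check several tools against well-characterized connexins first.

This chart, though, reports what our records list. The export contains that quantity exactly, and I am assuming nothing about any predictor's accuracy. A plain tally answers the question.

I will keep the transmembrane feature rows, group them by accession and count them. Then I will join the totals back to the full entry list, so that records without such rows appear as "none annotated". After confirming that the bars sum to 210, I will label the axis "Annotated transmembrane segments" and give the release date. Some annotations will have originated as predictions, but that label describes them correctly too. The manager's plan stands.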